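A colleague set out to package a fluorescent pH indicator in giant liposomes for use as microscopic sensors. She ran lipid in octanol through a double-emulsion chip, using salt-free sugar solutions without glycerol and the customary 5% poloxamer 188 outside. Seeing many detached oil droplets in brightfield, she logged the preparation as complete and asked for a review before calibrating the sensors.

The review found her conclusion premature, since burst liposomes also shed oil. When glycerol is absent, 5% poloxamer can destroy them as octanol detaches, although labs see anything from routine survival to near-total failure, without explanation.

She should label the membranes and examine a small batch for trapped indicator. If it has ruptured, she should try 0.1% w/v externally. For any stalled separation afterward, she could use slower, confined flow near 1 mm/s, more concentrated or more negatively charged lipid, or a one-minute 2,000 × g spin. These remedies rest on a single setup.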